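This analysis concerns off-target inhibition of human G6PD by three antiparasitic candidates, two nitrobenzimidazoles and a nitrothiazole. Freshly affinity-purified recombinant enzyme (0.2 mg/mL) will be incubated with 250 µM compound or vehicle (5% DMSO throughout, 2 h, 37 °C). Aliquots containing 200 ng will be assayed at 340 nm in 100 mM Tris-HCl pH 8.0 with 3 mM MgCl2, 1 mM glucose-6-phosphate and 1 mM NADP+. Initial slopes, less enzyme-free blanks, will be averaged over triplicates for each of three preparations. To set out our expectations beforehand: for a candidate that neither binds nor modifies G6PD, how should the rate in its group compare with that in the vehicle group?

I picture the enzyme coming off the column and entering the incubation at 0.2 mg/mL, roughly 3 µM in subunits. That is concentrated enough to favor its active dimers and tetramers. It then spends two hours at 37 °C in 5% DMSO, and I wonder whether it emerges intact. Some molecules may lose their structural NADP+, dissociate or unfold, so a modest loss of activity is plausible. But the enzyme in the vehicle tube experiences the same solvent, warmth and wait. If both tubes lost, say, 20%, their ratio would still be one. The loss would have to leave too little activity to measure before it spoiled the comparison, which is unlikely for fresh enzyme under these conditions.

Next, 200 ng is withdrawn, which is just 1 µL. Assuming an assay volume of 0.2 to 1 mL, the enzyme finds its surroundings diluted 200- to 1,000-fold. A long wait at that dilution could encourage dissociation, but it immediately meets stabilizing NADP+ and near-saturating glucose-6-phosphate. The initial slope therefore reports the activity that survived the incubation.

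A little compound travels with it, and nitroaromatics can absorb at 340 nm, so could that distort the reading? Only about 0.25 to 1.25 µM reaches the assay. With a rough extinction coefficient of 10,000 per molar per centimeter, that adds around 0.01 absorbance units or less. This is far too little to strain the detector, and a constant offset does not change a slope anyway.

I therefore expect a candidate that neither binds nor modifies G6PD to give the same blank-corrected rate as vehicle, about 100% relative activity within experimental scatter. Both groups may run somewhat slower than enzyme that was never incubated, but they should do so equally.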